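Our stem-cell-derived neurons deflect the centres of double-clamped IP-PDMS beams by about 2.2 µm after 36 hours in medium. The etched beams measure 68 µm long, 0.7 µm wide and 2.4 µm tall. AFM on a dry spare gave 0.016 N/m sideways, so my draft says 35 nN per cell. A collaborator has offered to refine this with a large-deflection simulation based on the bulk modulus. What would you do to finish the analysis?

Recalibrate the spare in medium before quoting a force. Beams like yours can soften about sixfold just from being submerged, which would turn 35 nN into roughly 6 nN. Treat that as provisional, because the factor has not been established across geometries or etching processes.

Mount the chip on edge and choose a calibrated tipless cantilever with stiffness k_c within threefold of 0.003 N/m. Record slow, submerged curves on rigid substrate and across the beam's width at its centre. With S as the rigid slope over the beam slope and θ as the cantilever tilt, k = k_c/[(S − 1)cos²θ]. Confirm the value at 37°C through 36 hours, expecting little drift. Multiply by your live deflections if the response stays linear to 2.2 µm, and otherwise read force from the curve.

Leave out the simulated correction. Models lacking prestress can underestimate even the wet stiffness by three to eight times. If built-in tension is responsible, their large-deflection factor would also exaggerate stiffening and push your forces back up.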